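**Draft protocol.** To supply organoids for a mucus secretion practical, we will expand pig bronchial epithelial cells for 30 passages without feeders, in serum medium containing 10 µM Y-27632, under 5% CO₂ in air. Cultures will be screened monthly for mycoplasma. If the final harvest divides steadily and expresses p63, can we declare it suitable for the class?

**Comments.** Contamination is the obvious concern in so long a culture, but monthly screening addresses it.

The weakness is that a quick observation certifies an outcome that demands more. Whatever fails beyond that observation goes uncounted. Drug tests on liver flukes go astray this way when motionless parasites are scored as killed, although many remain alive.

Here growth and p63 would overstate organoid success, leaving the class empty-handed. After this much expansion in ambient oxygen, normal-looking cells give organoids that almost always disintegrate, for unknown reasons, even if differentiated in low oxygen. Please revise as follows.

1. Expand at 2% O₂ and 5% CO₂, starting at isolation.
2. Differentiate the organoids at ambient oxygen, retaining Y-27632.
3. Approve the harvest only once pilot organoids from that passage stay intact and stain for mucins.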